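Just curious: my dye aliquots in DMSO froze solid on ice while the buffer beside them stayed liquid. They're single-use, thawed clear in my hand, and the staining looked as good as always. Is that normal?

Yes, that's completely normal. Pure DMSO freezes at about 18.5 °C, so it goes solid on ice, in the fridge and sometimes even on the bench in a chilly lab. Your buffer freezes slightly below 0 °C because of its dissolved salts, so melting ice isn't cold enough to solidify it.

Since your aliquots thawed clear and stained as well as ever, there's nothing to fix or repeat. The freezing is even mildly reassuring, because DMSO that has absorbed a lot of water freezes at a much lower temperature. With single-use aliquots, you're also avoiding the repeated opening and thawing that tends to wear out a dye stock.

Next time, you can save yourself the hand warming by leaving the day's aliquot at room temperature, under foil or in a drawer, while you set up. Let it warm fully before opening so that moisture doesn't condense inside, which matters most for dyes that hydrolyse, such as AM or NHS esters. Once the last crystal has gone, give it a flick and a quick spin, since the dye can concentrate unevenly as the solvent freezes, then dilute and stain as usual.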